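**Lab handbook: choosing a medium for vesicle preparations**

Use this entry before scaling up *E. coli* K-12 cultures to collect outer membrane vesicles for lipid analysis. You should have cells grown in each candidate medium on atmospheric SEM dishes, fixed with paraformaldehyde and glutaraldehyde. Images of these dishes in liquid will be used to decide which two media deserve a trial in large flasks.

Most people would label with cationic Nanogold, enhance, and rank the media immediately. That shows cells well but leaves vesicles obscure, so a productive medium may be discarded. Steps 2–4 matter most. Use the fume hood and wash with distilled water after each stain.

1. Apply 6 µM Nanogold for 20 minutes and enhance for 10 to outline cells.
2. Rinse with 0.15 M cacodylate, 2 mM calcium chloride, pH 7.4. Add 2% osmium tetroxide plus 1.5% potassium ferricyanide in this buffer for 20 minutes, because osmium binds vesicle lipids.
3. Use filtered 1% thiocarbohydrazide for 20 minutes, then 2% aqueous osmium tetroxide for 30. The former anchors the latter.
4. Deepen contrast with 2% uranyl acetate overnight at 4 °C, followed by 0.4% lead citrate for 2 minutes.
5. Image in 10 mg/mL glucose, which scavenges radicals, and rank by vesicles per cell.
6. Include a known overproducer, since detection efficiency is unknown, and each sterile medium, since precipitates can mimic vesicles.
7. Assay the finalists' supernatants before scaling up, because images capture only material near the window.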